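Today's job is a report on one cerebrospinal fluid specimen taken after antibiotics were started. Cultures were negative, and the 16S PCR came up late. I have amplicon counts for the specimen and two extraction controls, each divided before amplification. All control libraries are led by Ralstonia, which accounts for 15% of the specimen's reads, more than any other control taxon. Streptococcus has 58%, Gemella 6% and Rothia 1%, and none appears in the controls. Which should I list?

I cannot list all three just because the controls lack them. Contaminants near or below one copy per PCR turn up in tubes at random. Ralstonia arrives consistently, so its 15% within this specimen is my acceptance line, and a fifth of that, 3%, is my floor. Streptococcus clears the upper line, so I will report it. Gemella falls between the lines and is absent from every control, which earns it only "likely present". Rothia stays off the report. It might be real, but I cannot distinguish it from background.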